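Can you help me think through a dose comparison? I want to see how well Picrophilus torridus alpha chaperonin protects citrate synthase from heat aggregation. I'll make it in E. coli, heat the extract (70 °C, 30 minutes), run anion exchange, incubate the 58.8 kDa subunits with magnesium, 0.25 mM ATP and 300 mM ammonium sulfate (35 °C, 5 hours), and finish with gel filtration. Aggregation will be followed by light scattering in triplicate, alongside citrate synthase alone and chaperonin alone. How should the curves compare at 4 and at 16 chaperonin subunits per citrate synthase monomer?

This type of archaeal chaperonin normally forms two eight-membered rings, about 940 kDa in total. Your doses therefore supply roughly 0.25 and 1 complex per citrate synthase monomer. Protection depends mainly on binding unfolding protein, so even with one client per ring, the lower dose can hold only about half of it, while the higher has capacity for all.

Those ratios would mislead if the recombinant subunits failed to assemble. However, archaeal alpha subunits commonly form rings on their own, magnesium, ATP and ammonium sulfate favour assembly, and your gel filtration readily separates the complex from 59 kDa monomers. Collecting the complex peak takes care of that concern.

Citrate synthase alone should give the steepest rise and highest scattering. At 4 subunits per monomer, expect partial protection, with a slower rise and lower final signal. At 16, expect much stronger suppression, possibly approaching the chaperonin-only trace, which should stay essentially flat.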